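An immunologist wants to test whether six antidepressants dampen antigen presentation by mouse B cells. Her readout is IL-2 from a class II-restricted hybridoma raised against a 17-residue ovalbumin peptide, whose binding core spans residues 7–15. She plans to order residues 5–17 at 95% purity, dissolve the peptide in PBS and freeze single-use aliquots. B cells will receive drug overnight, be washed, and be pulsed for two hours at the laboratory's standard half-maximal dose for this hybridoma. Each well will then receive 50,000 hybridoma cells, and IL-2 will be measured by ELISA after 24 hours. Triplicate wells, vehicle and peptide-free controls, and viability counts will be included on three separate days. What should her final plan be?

The plan borrows a standard dose, so the first thing to establish is whether the reagent behind that dose has changed. The hybridoma was raised against 17 residues, and the dose was presumably set with that peptide. Her order removes the first four, leaving just two before the core.

An intact core does not guarantee equal activity. Class II grooves are open at both ends, and flanking residues can influence loading, complex stability and receptor contact. The stated facts cannot show whether these particular residues matter. If they do, the usual dose could give too little IL-2 to measure inhibition, and raising it would not help if the maximum had also fallen. Vehicle wells might show a weak signal without explaining it.

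Nothing in her question requires a shorter peptide, so she should order all 17 native residues and check the half-maximal dose once with the new stock. She can then run the six drugs with her planned timing and controls, limiting her conclusions to presentation of supplied peptide.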